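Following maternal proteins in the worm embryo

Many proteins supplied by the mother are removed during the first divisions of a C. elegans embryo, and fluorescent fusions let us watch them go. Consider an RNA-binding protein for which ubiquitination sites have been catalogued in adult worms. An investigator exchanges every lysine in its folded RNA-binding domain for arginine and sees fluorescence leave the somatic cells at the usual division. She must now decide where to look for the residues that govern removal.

This result leaves the domain in contention. A replacement that protects a protein by itself can lose its effect among other replacements, since arginine preserves charge without necessarily preserving everything else. Moving on could mean abandoning the correct region.

Choose the domain's best candidates from the adult ubiquitination catalogue, mutate them one at a time and in a small group, and score persistence in equally staged embryos from independent lines. Also measure starting fluorescence against wild type. Dimness before removal makes a negative result particularly weak, while ordinary brightness cannot guarantee its validity.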